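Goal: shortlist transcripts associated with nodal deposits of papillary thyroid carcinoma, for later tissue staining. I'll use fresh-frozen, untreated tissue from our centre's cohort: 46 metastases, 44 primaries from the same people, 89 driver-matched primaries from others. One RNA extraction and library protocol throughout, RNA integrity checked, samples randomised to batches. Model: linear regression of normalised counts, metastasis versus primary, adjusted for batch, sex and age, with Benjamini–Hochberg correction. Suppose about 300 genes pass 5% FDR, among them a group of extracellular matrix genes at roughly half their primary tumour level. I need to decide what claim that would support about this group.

Bulk RNA sequencing measures each transcript's share of the RNA from all cells in a piece of tissue. The regression compares that share between 46 metastases and 133 primaries. Uniform processing and randomised batches make a technical explanation unlikely, and 5% FDR means that roughly 15 or fewer of the 300 hits are expected to be chance findings.

Could the 89 primaries from other people create the difference? Ordinary variation between people mainly adds scatter, which the standard errors reflect. To produce a twofold gap on their own, those tumours would need to average roughly 2.5 to 3 times the matrix expression of the other 44 primaries. That is unlikely with one centre, matched drivers and adjustment for age and sex. I will keep them in, and can confirm the direction in the 44 pairs using the same data.

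Matrix transcripts come largely from fibroblasts and other stromal cells, so a lower level can reflect either a smaller stromal share or less expression per cell. Both count as features of nodal deposits for this shortlist, and staining can help distinguish them.

The supported claim is that these extracellular matrix transcripts are about half as abundant in nodal metastatic tissue as in primary tumour tissue. This is a tissue-level association, without an assigned cell type or causal role, and it is enough to put the group forward for staining.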